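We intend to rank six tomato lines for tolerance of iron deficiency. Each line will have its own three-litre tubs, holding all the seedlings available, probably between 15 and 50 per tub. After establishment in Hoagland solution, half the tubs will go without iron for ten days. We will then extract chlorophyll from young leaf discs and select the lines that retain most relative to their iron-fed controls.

Each chlorophyll value will arise from a line's genetics together with the conditions in its tub. In hydroponic Arabidopsis, iron-starved plants keep more chlorophyll when more of them share the solution. Whether tomato does likewise needs checking, but if so, a simple ranking could reward a line merely for providing more seedlings.

We will therefore equalise plant number, volume and renewal schedule across lines. Manganese and zinc will remain at full strength, since they cause part of the yellowing in Arabidopsis, and sulphate will remain sufficient.

To choose the common density, we will first grow one line at 50 plants per tub and at 400 ml per plant, with and without iron for ten days. If both starved groups stay green, we will examine iron carry-over, manganese, zinc and sulphate. If both yellow clearly, the denser planting is acceptable. Otherwise, we will take the sparser planting if it is yellower.

With tubs as replicates, we will then rank lines by mean iron-free chlorophyll per cm² divided by the corresponding iron-fed mean.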